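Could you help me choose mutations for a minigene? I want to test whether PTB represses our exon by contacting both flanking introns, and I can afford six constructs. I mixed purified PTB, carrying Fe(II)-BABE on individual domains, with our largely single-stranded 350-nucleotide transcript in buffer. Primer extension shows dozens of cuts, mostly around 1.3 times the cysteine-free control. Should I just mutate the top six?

Remap before ordering constructs, because those cuts may reflect stray binding to uncovered RNA. Add splicing-competent nuclear extract to 9%, ATP to 1 mM and creatine phosphate to 20 mM, with 0.1 µM transcript and about tenfold more conjugate. Despite quenching some radicals, extract can improve contrast, probably by competing for incidental sites. The benefit is not well established, so titrate alongside buffer-only reactions, giving each condition its own mock-conjugated cysteine-free control. Prioritize sites repeatedly reaching twice the control after lane normalization. Your minigenes will then test which contacts matter for repression.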